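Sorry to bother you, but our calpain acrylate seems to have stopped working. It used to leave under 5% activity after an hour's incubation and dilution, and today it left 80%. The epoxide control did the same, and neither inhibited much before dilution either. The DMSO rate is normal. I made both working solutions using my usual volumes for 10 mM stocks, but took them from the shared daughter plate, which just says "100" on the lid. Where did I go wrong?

Most likely that "100" means 100 µM, so both working solutions were 100 times too dilute. Two different warheads failing together, even before dilution, points to their shared source, and the normal DMSO rate says your calpain is fine.

- Check the concentration, units and well positions against the plate map, or ask whoever made it.
- Repeat with both compounds from your original 10 mM stocks, alongside the plate versions and DMSO. If inhibition returns with your stocks, the plate explains it.
- If the plate was concentrated enough, suspect wrong wells or degraded material, and use fresh aliquots.

Avoid compensating with 100 times the volume, since the extra DMSO could upset the assay. Today's result doesn't count against your acrylate, and adding units to that lid will spare the next person.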